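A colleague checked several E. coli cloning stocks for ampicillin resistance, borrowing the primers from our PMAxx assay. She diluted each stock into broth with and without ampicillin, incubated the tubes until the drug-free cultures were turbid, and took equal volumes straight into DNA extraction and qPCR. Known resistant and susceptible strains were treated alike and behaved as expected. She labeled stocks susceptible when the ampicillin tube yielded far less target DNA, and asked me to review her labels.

Her interpretation is sound. Weak amplification after ampicillin would worry me if the cells had received PMAxx with Gram-negative enhancer, since that pairing can silence resistant E. coli while live and heat-killed controls pass. Dye conditions then have to be chosen using drug-exposed reference strains. Her samples, however, went straight from broth to extraction, and only the primers came from the dye assay. The difference in DNA therefore reflects how much the cultures grew, as her reference strains support. I approved the labels without asking for further work.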